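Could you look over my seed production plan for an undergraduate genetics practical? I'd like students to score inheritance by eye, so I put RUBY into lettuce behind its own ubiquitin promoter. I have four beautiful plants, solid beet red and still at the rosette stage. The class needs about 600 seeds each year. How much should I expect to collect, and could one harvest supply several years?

Most people would bag the four plants and wait for thousands of seeds. You would probably get 0–50 apiece, too few for even one class. Solid red lettuce with this promoter appears to be largely male sterile, and neither healthy leaves nor yellow pollen rules that out.

For a yearly supply, start a new transformation now with RUBY between the Arabidopsis ubiquitin 10 promoter and the pea RBCS terminator. Expression is weaker, and the pink plants usually self successfully. A single-locus line should give roughly one red to two pink to one green, which suits your practical nicely.

Meanwhile, save the existing lines by using them as seed parents. Sow untransformed lettuce at intervals so that flowering overlaps. As soon as the first red plant blooms, rub wild-type pollen over its stigmas, label the treated heads, and collect them after about two weeks. Expect tens of seeds per line, segregating 1:1 for pigment if there is one locus.

Experience covers few plants and cultivars, so count each line's filled seed before putting it on the timetable.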